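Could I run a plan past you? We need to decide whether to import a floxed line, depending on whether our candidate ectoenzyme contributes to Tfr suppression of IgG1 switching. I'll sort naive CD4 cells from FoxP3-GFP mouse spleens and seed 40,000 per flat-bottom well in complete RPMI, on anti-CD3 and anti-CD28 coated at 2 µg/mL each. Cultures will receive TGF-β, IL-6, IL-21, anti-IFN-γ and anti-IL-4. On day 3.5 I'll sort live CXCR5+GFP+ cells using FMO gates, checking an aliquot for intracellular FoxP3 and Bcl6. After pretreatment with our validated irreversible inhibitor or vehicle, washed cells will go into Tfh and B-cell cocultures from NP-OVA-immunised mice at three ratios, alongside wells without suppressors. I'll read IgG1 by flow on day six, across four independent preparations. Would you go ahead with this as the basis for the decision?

The decision depends on whether the sorted cells use the same suppressive machinery as real Tfr cells. TGF-β with IL-6 and IL-21, on strong plate-bound stimulation with IFN-γ and IL-4 blocked, is essentially a Th17 recipe. IL-6 and IL-21 oppose FoxP3 induction through STAT3, whereas Tfr cells arise mostly from existing Tregs, helped by dendritic cell and B-cell contacts. I would expect few CXCR5+GFP+ events, many of them transient FoxP3 expressers or the tail of the CXCR5-negative population.

Your checks would not settle this. FMO gates account for spectral spread but not nonspecific antibody binding to blasts, and activation alone can raise Bcl6 modestly. Even falling IgG1 would not establish identity, because ordinary induced Tregs can suppress these cocultures. TGF-β also induces ectoenzymes such as CD73, so an inhibitor effect could reflect a dependence created by your medium. Conversely, cells lacking the Tfr programme could show no effect even if the enzyme matters in vivo.

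Inhibitor carryover worries me less, since washing should largely spare the responders, and your suppressor-free wells and three ratios provide a sensible baseline and range. However, irreversible inhibition only disables enzyme present during pretreatment. Activated cells can replace it well within six days, so unchanged suppression could simply mean that activity returned.

I would not base the import on the plan as written, and I am fairly confident that cell identity is the main risk. Make two changes. First, replace the cultured suppressors with CD4+CD19−CXCR5-high PD-1-high GFP+ cells sorted from draining nodes of NP-OVA-immunised FoxP3-GFP mice, roughly a week after immunisation, pooling animals as needed. Second, measure how quickly enzyme activity recovers in treated, stimulated cells, and regard a negative result as informative only if inhibition lasts through the first few days, when switching is being initiated. Reproducible loss of suppression with those cells would be a reasonable basis for importing the line.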